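Valinomycin carries potassium across vesicle membranes, collapsing the voltage that holds back a charge-moving enzyme. The enzyme should accelerate. With one nitric oxide reductase, however, valinomycin also inhibits catalysis, so the enzyme can appear electrically neutral.

Mirin inhibits a nuclease that destroys reversed DNA replication forks, so forks recovered with mirin are counted as saved from destruction. But it also affects a competing restart pathway, possibly causing more forks to reverse. In each case, two drug actions are read as one.

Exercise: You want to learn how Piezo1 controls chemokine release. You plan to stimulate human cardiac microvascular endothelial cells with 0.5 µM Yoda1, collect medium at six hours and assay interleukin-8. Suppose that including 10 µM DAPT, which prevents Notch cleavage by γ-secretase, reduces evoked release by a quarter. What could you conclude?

Solution: This inference also depends on one drug, whose separate effects merge in a shared readout. Notch cleavage is the intended target, like the voltage or the nuclease. The unintended one is calcium entry, which DAPT lowers by roughly 30% under these conditions, on thin evidence. If calcium promotes release independently, Notch's role will be overstated.

You could conclude only that release is DAPT-sensitive, and that reduced calcium entry might explain it. Measure entry with fura-2 under the same doses and timing. Then repeat with 5 µM GI254023X, an ADAM10 inhibitor that suppresses Notch1 cleavage without detectably reducing entry. Lower release with calcium preserved would support the pathway, and should be followed by NOTCH1 knockdown to test Notch1 itself.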